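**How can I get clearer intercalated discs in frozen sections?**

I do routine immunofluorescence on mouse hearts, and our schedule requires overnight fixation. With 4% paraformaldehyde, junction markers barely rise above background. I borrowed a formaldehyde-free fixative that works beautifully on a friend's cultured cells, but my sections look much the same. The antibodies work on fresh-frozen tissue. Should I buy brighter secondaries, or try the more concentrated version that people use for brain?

**Best answer**

Check whether that bottle contains glyoxal and acetic acid. If so, remake it without the acid before buying anything. Acidified glyoxal works in cells and brain, but in heart just 0.8% acid can leave you with about a sixth of the N-cadherin signal-to-noise. Your two fixatives probably look alike because both are performing badly. Going up to 9% glyoxal/8% acetic acid adds brittle tissue, shrunken fibers and lost sarcomere staining.

Here is what I would do.

1. Make 3% glyoxal in PBS, leaving out ethanol as well. The stock needed is final volume × 3 ÷ stock percentage, which means 3.75 mL of 40% stock plus 46.25 mL PBS for 50 mL. Write down the pH. It keeps for a month in the dark at 4°C.
2. Flush the heart with PBS through the left ventricle, follow with fixative, and soak it overnight at 4°C.
3. Wash it and move it through 15% and 30% sucrose, allowing a night for each. Freeze and cut.
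4. Give sections an hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20, then block and stain as usual.
5. Run lines across the discs and divide peak intensity by valley intensity. Compare with both overnight and 15-minute paraformaldehyde, since the short fixation is the tougher benchmark.

Good sections show connexin-43 next to N-cadherin without complete overlap. Be suspicious if myosin or phospholamban traces the cell surface, or if eosin reveals widened spaces between fibers.

This advice rests on little data, and it is unclear whether acidity or acetate is responsible, so pH-adjusted recipes might behave differently. Some targets, including periostin and VE-cadherin, may gain nothing. For each new antibody, begin with the plain solution and try acid and ethanol one at a time.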